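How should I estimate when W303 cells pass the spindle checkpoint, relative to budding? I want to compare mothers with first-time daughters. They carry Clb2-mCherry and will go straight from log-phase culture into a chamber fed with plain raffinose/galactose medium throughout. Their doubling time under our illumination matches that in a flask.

Light damage would be most people's concern, but your normal doubling time argues against it.

The natural marker, Clb2 decline, takes a downstream response as proof that an upstream requirement has been met. That can fail when cells are held for a long time by a slowly fading inhibitor, probably because fluctuations overcome the last of it. After a long nocodazole arrest and washout, for instance, more than half of the cells that fully degrade Clb2 can start with Mad2 still on kinetochores.

That requires kinetochores to linger unattached. Yours are untreated, cycling cells with intact spindles, in which attachment normally finishes promptly, before APC/C turns on.

Use Clb2 in the ordinary way. Subtract background, average over mother and bud, smooth the trace, and mark the start of its sustained decline. Then compare the interval from bud emergence to that point between your two groups.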